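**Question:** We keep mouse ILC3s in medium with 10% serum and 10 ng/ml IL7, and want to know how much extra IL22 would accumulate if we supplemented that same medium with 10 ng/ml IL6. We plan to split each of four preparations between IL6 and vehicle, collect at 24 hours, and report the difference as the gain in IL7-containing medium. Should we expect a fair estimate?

**Best answer:** Variation between preparations is the usual worry, but each of yours supplies its own control.

You do have a second cytokine in all the wells, and such a companion can magnify a response while leaving the control untouched. IL7 can do this to IL6-induced IL22 in a mouse lymphoma line, and might in ILC3s. Subtracting the baseline then overstates what IL6 achieves unaided.

That becomes an error only when the number is attributed to IL6 alone. You are asking what happens when IL6 goes into IL7-containing medium, so any cooperation belongs in your answer.

Expect a fair estimate, although I can't tell you whether the gain will be large. Keep IL7 at 10 ng/ml throughout, subtract vehicle within each preparation, and describe the result just as you propose.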